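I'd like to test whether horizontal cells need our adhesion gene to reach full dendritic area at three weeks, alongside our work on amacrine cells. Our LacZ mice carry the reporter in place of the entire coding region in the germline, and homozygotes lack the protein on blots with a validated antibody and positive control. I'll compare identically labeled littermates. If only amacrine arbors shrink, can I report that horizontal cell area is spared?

Yes. Apparent sparing is a concern with gene traps, which interrupt a gene and may leave some function. The Sema6a trap, for instance, misses an OFF starburst defect that deletion reveals. Your allele also carries LacZ, but it removes the whole coding region and protein loss is verified, so you already have the appropriate test.

Trace both cell types blind to genotype, treat each mouse as a replicate, and give the area differences with confidence intervals. If horizontal cells match wild type, report no area defect at three weeks on that background.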